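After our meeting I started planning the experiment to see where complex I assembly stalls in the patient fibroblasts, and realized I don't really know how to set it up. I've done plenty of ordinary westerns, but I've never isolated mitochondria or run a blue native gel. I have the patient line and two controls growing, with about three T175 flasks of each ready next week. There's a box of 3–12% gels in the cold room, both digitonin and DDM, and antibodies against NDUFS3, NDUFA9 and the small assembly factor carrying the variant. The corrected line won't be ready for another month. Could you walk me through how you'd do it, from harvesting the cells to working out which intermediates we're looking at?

I'd use DDM, since digitonin preserves supercomplexes that complicate interpretation. Practice on spare control cells, keeping everything cold.

1. Harvest two flasks per line, keeping the third growing. Wash in PBS.
2. Swell in 10 mM Tris, pH 7.5, with protease inhibitors for 10 minutes. Dounce about 30 strokes and add sucrose to 250 mM.
3. Spin at 600 g, then spin the supernatant at 10,000 g, 10 minutes each. Assay the pellet's protein.
4. Solubilize in native sample buffer with 1% DDM (2 g/g protein) for 15 minutes. Match this ratio across lines, since detergent and lipid can shift bands. Clear at 20,000 g for 20 minutes and add G-250 to 0.25%. Never heat.
5. Load 20–30 µg, one lane set per antibody, with native markers. Run at 150 V, changing from dark to light cathode buffer a third through.
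6. Transfer to PVDF, fix in 8% acetic acid, destain in methanol and probe. Borrow anti-SDHA for loading.

Mature complex I runs near 1 MDa. NDUFS3 joins early and NDUFA9 later, so accumulating NDUFS3-only bands below roughly 450 kDa suggest an early stall, while both near 830 kDa suggest failed N-module addition. The factor may comigrate with its intermediate, but check by SDS western that it survives. If disordered, it might shift a small intermediate or form its own oligomer bands. That doesn't always happen, so check by co-immunoprecipitation before assigning it to an intermediate.

Confirm assignments with ND1, ND2 and NDUFV1 antibodies or complexome profiling, and freeze spare mitochondria at −80°C to run beside the corrected line.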